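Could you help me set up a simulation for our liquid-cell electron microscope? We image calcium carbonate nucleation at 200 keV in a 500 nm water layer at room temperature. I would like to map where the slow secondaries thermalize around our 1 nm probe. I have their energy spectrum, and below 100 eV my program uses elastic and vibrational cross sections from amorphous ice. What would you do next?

Replace the elastic data below 100 eV with liquid-derived mean free paths and their matching angular distributions. Ice values let electrons hold their direction too long, even when correctly applied as isotropic momentum-transfer cross sections. Travel distances could be up to about four times too large, with the worst errors below 20 eV. Multiplying the table until one energy fits leaves others wrong.

1. Obtain the mean free paths based on liquid-microjet photoelectron measurements and ab initio calculations. Convert them with σ_el = 1/(nλ_el), using n = 33.4 nm⁻³.
2. At each energy, build the cumulative distribution of (dσ/dΩ)sin θ and invert it to draw θ. Draw the azimuth uniformly. If you cannot get angular tables, the next best choice is isotropic scattering with the liquid momentum-transfer cross section.
3. Make sure σ_el(1 − ⟨cos θ⟩) returns that momentum-transfer value, which should be about 3–10 times below σ_el over 1–100 eV.
4. Keep your ice vibrational losses. Where the tables run out, let elastic scattering rise toward zero energy, and let vibrational scattering peak near 1 eV and then decline. Vary both assumptions, and distrust classical tracks below 0.1–0.2 eV.
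5. Before adding the cell geometry, simulate bulk water. Compare with photoinjection distances below 2.5 eV, the 7–8 nm root-mean-square radiolysis separation at 8–14 eV, and, approximately, continuous-slowing-down ranges above a few hundred eV. Repeat the radiolysis check with your whole spectrum, multiplying any Gaussian spur width by √3.
6. If 5–15 eV electrons still overshoot, try ending tracks locally through transient anion capture before touching the elastic data. Start from one-seventh of gas-phase dissociative attachment plus an autodetachment channel, and show maps with and without capture.

Please do not skip step 5. Other groups have had mixed results, and the recommendation rests on one framework whose capture and vibrational settings were tuned to those benchmarks.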